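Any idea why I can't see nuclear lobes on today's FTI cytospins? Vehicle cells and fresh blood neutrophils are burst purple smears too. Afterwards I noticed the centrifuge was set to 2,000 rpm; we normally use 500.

The speed is almost certainly the cause. Force rises with the square of rpm, so 2,000 gave the cells 16 times their usual load. Since the vehicle cells and fresh neutrophils burst too, there's no reason to blame the FTI. Today's slides can't be scored, but you can respin from the remaining cultures.

1. Reset to 500 rpm for 5 minutes, with low acceleration if available, and check that the display shows rpm rather than g.
2. Load about 50,000 cells in 100 to 200 µL of serum-containing medium or PBS with 1% BSA, as protein protects them.
3. Remove the slides promptly, air dry completely, then fix in methanol and stain as usual.
4. Run one vehicle slide first, plus fresh neutrophils if you have them. Intact outlines and clear neutrophil lobes mean you can go ahead with the treated samples.

If they still smear, check viability with trypan blue. Dead cells before spinning point to sample age, rough handling or a wrongly diluted buffer. If they're healthy, drop to 300 to 400 rpm and use fresh methanol.

Make a spare unstained slide per condition while you're there, and if the repeat has to wait until tomorrow, record the extra day of treatment because lobulation can change.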